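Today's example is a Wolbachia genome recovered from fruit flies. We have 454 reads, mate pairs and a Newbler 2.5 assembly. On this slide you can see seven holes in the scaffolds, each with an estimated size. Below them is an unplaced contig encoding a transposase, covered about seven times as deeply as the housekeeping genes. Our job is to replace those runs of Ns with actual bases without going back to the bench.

A contig assembled from several copies of a repeat often ends in DNA that lies beside only one of them. Think of it as carrying one home address while living at seven. At the other six, you will see an excellent alignment that abruptly stops short of the tip.

If you insist on agreement to the last base, you throw those six bridges away. If you keep the tip, you write the wrong address into six places. And if you just glue the pieces together, you also double their overlap.

So take a thousand bases from each edge of a hole and run BLASTN against every contig, on both strands. Begin above 95 percent identity and below an E-value of 1e-10, scoring only what aligns. Accept hits pointing properly into the hole, and keep walking until you reach the far side. Now trim the repeat's mismatching tips, let the unique flanks win, and count overlaps once.

Those cutoffs are rules of thumb, and we have no established limit for tip length. Look at whether the tip fits another hole's edge, and check your filled length against the mate pairs.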